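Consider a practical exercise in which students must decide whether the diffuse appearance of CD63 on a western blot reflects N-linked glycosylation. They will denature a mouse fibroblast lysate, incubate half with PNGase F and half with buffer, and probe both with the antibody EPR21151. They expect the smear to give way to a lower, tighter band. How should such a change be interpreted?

A mobility shift can be read only when the protein remains detectable after digestion. Among lysosomal membrane proteins, LAMP-2 probed with GL2A7 is the cautionary case, because its signal vanishes from mouse fibroblast blots after PNGase F. Experience with that pairing differs between laboratories, and its users should test their own lysate alongside a mock digest and a LAMP-1 control.

This exercise detects CD63 with EPR21151, and that signal survives the enzyme. The ordinary procedure therefore applies. Give both halves the same denaturation and incubation, load equal amounts in adjacent lanes, and estimate the center of each band against the markers. Subtract the digested value from the untreated one to obtain the apparent mass contributed by N-glycans. The figure is approximate, since glycoproteins do not migrate exactly as the standards do. Narrowing of the band indicates that variation among those glycans contributed to the smear.

The students should keep their antibody and take a downward shift as direct evidence that CD63 is N-glycosylated.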